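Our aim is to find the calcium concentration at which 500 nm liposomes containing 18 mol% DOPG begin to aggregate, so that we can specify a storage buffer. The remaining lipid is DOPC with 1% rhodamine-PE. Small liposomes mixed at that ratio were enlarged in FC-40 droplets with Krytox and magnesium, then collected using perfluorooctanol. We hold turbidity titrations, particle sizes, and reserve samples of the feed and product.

We will establish membrane composition before assigning any threshold. Enlargement in droplets favors DOPG roughly threefold over the other two lipids, so the existing titrations may describe liposomes with about 40% DOPG. These would have a more negative zeta potential and could respond differently to calcium.

1. We will assay the reserves by internally standardized LC-MS, divide product by feed for each lipid, and express each result relative to DOPG.
2. We will divide each target fraction by that relative retention and rescale the results to total 100%. Retentions of one third would call for about 7% DOPG in the feed.
3. We will prepare feeds at 5%, 7% and 10%, recording size and yield. The evidence for the threefold figure is narrow, and it may not hold at these ratios.
4. We will reassay the products. Zeta potential against extruded references in identical buffer will count only as supporting evidence, because Krytox and magnesium may linger.

The buffer specification will rest on the turbidity onset of a batch confirmed near 18% DOPG.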